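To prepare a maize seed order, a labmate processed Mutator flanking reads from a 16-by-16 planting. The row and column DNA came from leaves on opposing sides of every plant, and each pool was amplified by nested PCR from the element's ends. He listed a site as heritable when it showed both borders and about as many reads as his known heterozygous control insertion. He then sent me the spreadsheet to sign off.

Match each site between row and column pools, counting either border as evidence. Add the borders' reads, scale for pool depth, and accept sites above a low background floor in exactly one row and one column. Opposite leaves make that match evidence of germinal origin. His control cannot set the expected count, because every junction amplifies with its own efficiency, and even one insertion's two borders may differ enough for one to go unseen. Recovery is reproducible only for the same insertion. He should drop both requirements and verify restored sites in offspring.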